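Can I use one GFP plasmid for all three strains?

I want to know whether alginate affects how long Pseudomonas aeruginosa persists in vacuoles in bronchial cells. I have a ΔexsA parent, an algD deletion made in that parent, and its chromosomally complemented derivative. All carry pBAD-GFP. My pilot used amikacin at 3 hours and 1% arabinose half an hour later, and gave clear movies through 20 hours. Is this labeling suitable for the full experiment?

Yes, keep the same plasmid and induction for all three.

Shared induction becomes a concern when a comparison includes bacteria with a working type III secretion system. Arabinose can reduce secretion and cytoplasmic spread in those bacteria when they carry pBAD-GFP, so they come to resemble secretion-null mutants. Your strains all descend from a ΔexsA parent, and restoring algD does not restore ExsA. None has the activator needed to express the system, so there is no type III secretion for the label to suppress. A reporter driven by one of that system's promoters would simply stay dark.

Infect at matched multiplicities, add amikacin with propidium iodide at 3 hours, and bring every well to 1% arabinose at 3.5 hours. Inducing after the antibiotic keeps dead bacteria stuck to the cell surface from appearing green. Image hourly from 4 to 20 hours with fixed acquisition settings. Then compare how long fluorescent vacuoles persist in invaded cells that still exclude propidium iodide, using independent infections as your replicates.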